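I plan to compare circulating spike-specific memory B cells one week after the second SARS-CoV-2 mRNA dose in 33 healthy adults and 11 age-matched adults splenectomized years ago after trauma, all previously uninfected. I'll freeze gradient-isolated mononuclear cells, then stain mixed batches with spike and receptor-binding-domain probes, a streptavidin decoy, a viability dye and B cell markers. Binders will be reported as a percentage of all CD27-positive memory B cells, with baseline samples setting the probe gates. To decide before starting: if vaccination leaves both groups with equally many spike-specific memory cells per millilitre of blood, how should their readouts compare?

The readout is the number of spike-binding memory cells divided by the number of all CD27-positive memory B cells. Equal numerators per millilitre give equal percentages only if the denominators also match.

Vaccination, prior infection and age could each shift that pool, but none should separate these groups appreciably. Ages are matched, nobody was previously infected, and vaccine-specific cells add roughly a percent or less. Plasmablasts are CD27-bright and expand around one week after boosting, so they should be excluded as CD38-high, CD20-low cells.

Splenectomy has a much larger effect. The spleen maintains circulating IgM-positive, IgD-positive, CD27-positive cells, which ordinarily make up roughly a third to a half of the memory pool. These remain markedly depleted for years after its removal, and switched memory can fall too. The response to an intramuscular vaccine, by contrast, arises mainly in draining lymph nodes and is largely class-switched. The denominator can thus shrink with no change in the numerator.

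As an illustration, 150 specific cells per millilitre among 30,000 memory cells reads as 0.5%, whereas the same 150 among 15,000 reads as 1.0%. The lymphocytosis that often follows splenectomy may offset some of the loss, so the size will vary between people. Baseline gates and mixed batches cannot correct this difference.

The splenectomized group should therefore read higher despite an identical response, plausibly by roughly 1.5- to 2-fold, and equal percentages could conceal a real deficit. The primary outcome should be spike-specific memory cells per millilitre, calculated from an absolute B cell count on fresh blood at each draw and the binders' share of B cells in the thawed sample. Adding IgD and IgM will show the pool's composition and allow a secondary comparison within switched memory. The fresh counts must be arranged now, because frozen cells cannot supply them later.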